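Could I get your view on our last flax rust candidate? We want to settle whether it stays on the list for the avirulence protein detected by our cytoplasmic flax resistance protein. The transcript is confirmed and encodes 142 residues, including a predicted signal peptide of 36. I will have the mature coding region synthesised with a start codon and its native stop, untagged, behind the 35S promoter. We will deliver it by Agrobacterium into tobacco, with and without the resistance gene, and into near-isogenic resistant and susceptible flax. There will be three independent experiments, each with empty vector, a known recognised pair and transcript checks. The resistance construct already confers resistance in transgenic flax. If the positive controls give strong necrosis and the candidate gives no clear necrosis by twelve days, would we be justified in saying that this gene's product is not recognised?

A leaf stays green when the resistance protein ignores a candidate, but it also stays green when the right protein was never there. Your controls remove several other explanations. Strong necrosis with the known pair shows that delivery works and the tissue can respond, the resistance construct is functional in flax, and the resistant flax line covers any partner missing from tobacco. Twelve days and three experiments make a slow response or a chance failure unlikely. Leaving off a tag avoids interference, and removing the signal peptide sensibly puts the product in the same compartment as the receptor.

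Is that product the one the rust makes? Its starting point rests entirely on a prediction, and 36 residues is long for a fungal signal peptide, most being around 15 to 30. Programs are better at detecting a signal peptide than at locating its cleavage site. If cleavage really occurs after residue 22, for example, your construct lacks 14 of the 120 mature residues. In so small a protein, that could remove a contact with the receptor, a structural cysteine or part of the fold. The artificial amino terminus could also leave the protein unstable.

In either case, a true avirulence gene would yield a normal transcript and no necrosis. The known pair would still work, and the failure would repeat in both hosts and all three experiments, because they share the same coding sequence. You would then discard your last candidate on evidence that looked thoroughly replicated. The prediction may well be correct, but nothing in the present design tests it.

So a negative result would justify saying only that this construct caused no visible response. I would add a second untagged construct beginning at the earliest plausible cleavage site after the hydrophobic core, and check protein accumulation by targeted mass spectrometry in leaves lacking the resistance gene. If the proteins accumulate and neither causes necrosis, you can drop the candidate with reasonable confidence. Until then, it stays on the list.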